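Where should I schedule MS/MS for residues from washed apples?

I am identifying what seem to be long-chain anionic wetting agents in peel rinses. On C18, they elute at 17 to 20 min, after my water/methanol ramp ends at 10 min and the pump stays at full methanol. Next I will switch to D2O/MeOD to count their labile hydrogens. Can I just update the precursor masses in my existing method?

Change the times too. Surfactants with a polar head and long apolar tail that elute in the methanol hold can come out up to about 10 min earlier in D2O/MeOD, so your present windows may catch nothing. Acquire from 8 min to beyond 20 min, because some compounds will not move. Look first at 10 to 13 min for sharper, bunched peaks, and pair them by accurate mass and fragments. Few setups have been checked, so inject a similar late surfactant in both eluents before tightening your windows.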